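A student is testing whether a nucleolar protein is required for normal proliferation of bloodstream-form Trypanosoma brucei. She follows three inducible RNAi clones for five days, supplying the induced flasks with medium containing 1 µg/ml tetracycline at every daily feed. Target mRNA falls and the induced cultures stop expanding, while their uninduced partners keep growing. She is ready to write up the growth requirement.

**1. Could leftover inducer be misleading her?**

No. Carryover matters when inducer is removed to ask whether arrested cells recover, since traces could maintain knockdown and make a temporary block appear lasting. She supplies tetracycline at every feed. Sustained knockdown is the intended condition, and her routine dose is appropriate.

**2. How should she analyse and report the result?**

She should proceed as usual, multiplying each density by the cumulative dilution factor and plotting the values on a logarithmic axis against time. Each clone belongs beside its uninduced partner and its mRNA measurements. A parental culture given the same tetracycline checks for an effect of the drug itself. With the usual check of RNAi specificity, she can conclude that the protein is needed for normal growth in culture.

**3. What new question would justify changing the induction?**

Asking whether growth returns after withdrawal would justify it. She would then titrate doxycycline around 300 pg/ml and pulse with the lowest concentration that reliably gave full arrest. Her present claim concerns continuous depletion, so it needs no such titration.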